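Air filters are meant to hold traces of drugs until they can be measured. On untreated filters, however, some drug disappears while air is still being drawn, probably by degrading on the surface. The air seems cleaner than it is.

Crystallisation is meant to present a compound unchanged for X-ray analysis. Occasionally, over weeks in wet solvent, a trifluoromethyl group becomes a carboxylic acid by an unknown route, and the crystal holds a different substance. Both preparations leave room for reactions that alter the evidence.

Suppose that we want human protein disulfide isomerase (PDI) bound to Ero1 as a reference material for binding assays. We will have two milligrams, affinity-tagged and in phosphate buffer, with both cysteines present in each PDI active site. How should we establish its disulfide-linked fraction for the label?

Here too, the thing measured has a reactive neighbour.

| Case | Original | Vulnerable stage |
|---|---|---|
| Filter | Drug | Sampling |
| Crystal | Trifluoromethyl group | Growth |
| Complex | Linking disulfide | Unfolding for a gel |

PDI's second, resolving cysteine apparently stays buried during blocking with N-ethylmaleimide (NEM), then severs the link in SDS. Linkage can read severalfold low. Because unfolding is the apparent trigger, fresher material won't help, and neither does more NEM.

Label the wild-type gel value as a minimum, and support it twice. Measure the co-purified partners' ratio on a reducing gel. Then process wild type beside the resolving-cysteine mutant C400A, using 20 mM NEM for 10 minutes before nonreducing SDS. Require matching migration, and list all three values, noting that the mutant may exaggerate normal linkage.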